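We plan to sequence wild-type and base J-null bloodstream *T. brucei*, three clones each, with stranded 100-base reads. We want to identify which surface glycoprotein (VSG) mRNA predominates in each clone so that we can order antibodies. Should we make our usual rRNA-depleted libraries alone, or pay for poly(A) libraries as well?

A J mutant in depleted libraries gives me pause, because a bulk measurement can overlook changes in a rare component. Light scattering, for instance, reports the prevailing small particles in a drug suspension while missing a few growing needles.

That matters when the answer lies in the rare component, as it does in termination work. Depletion recovers 10–100 times more baseline antisense, probably obscuring the local peaks that poly(A) selection shows after J loss, though it detects the broad rise after histone H4v loss. For surveying such defects, you'd make both.

You, however, are asking which transcript prevails. The active VSG is among the cell's most abundant mRNAs, and you'll read it on the sense strand. Antisense peaks may well go unseen, but they can't change its identity. Make the depleted libraries alone, rank VSGs by sense coverage, and order against the top one in each clone.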